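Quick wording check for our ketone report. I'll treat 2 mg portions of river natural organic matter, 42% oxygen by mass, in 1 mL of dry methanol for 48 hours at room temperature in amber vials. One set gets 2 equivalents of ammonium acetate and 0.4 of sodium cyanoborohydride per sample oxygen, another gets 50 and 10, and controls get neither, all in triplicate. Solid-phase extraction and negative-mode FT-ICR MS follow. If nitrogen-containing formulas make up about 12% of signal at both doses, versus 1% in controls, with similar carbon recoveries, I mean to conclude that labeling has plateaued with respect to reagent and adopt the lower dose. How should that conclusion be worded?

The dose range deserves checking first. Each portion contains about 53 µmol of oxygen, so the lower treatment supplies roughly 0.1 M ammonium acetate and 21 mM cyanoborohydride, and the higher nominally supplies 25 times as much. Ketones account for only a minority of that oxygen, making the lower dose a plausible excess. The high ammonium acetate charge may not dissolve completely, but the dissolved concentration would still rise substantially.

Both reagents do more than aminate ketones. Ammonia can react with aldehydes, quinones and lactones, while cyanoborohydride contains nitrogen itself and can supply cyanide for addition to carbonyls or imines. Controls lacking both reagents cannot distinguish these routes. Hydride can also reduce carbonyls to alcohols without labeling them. There are only two treated sets, with no measurement between them. Given these competing reactions, must labeling rise steadily with dose? Nothing guarantees it. The side routes already prevent equating 12% with ketone content, and if any unproductive process gains ground at high concentration, the response could climb and then fall. Equal endpoints with equal carbon recoveries would look the same under that curve as under saturation.

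The chemistry makes a maximum possible without predicting its position or height. Those are empirical matters: in this kind of material, a middle dose can give about double the nitrogen-containing signal of either extreme. That rests on a narrow base, and the loss at high dose has not been traced to any particular reaction. One additional set would test it here.

Run 10 equivalents of ammonium acetate with 2 of cyanoborohydride in triplicate before selecting a dose, since the lower one risks substantial underlabeling. Until then, I would write: "Nitrogen-containing formulas represented about 12% of signal at both tested doses, versus 1% in controls. These results do not establish a plateau and may lie on either side of an optimum."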